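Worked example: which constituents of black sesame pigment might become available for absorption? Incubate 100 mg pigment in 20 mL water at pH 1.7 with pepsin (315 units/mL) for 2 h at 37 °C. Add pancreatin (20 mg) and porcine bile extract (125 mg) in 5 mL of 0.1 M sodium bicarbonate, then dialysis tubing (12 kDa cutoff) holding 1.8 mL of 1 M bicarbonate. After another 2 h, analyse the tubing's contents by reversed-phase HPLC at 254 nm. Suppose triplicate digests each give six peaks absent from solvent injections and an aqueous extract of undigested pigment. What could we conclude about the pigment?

Let's start with what the detector sees. A peak at 254 nm means that something crossed the membrane, eluted from the column and absorbed ultraviolet light. Pigment-derived phenolics could do that, but so could nucleobases, nucleosides, aromatic amino acids and small peptides.

Now we list what went into the flask. Alongside 100 mg of pigment, we have 125 mg of bile extract, 20 mg of pancreatin and the pepsin. Could these supply six peaks? The membrane holds back intact enzymes, and the main bile salts absorb poorly at 254 nm. However, bile extract and pancreatin are crude animal preparations containing many small absorbing compounds, and the proteases generate more by digesting themselves and each other. As a rough estimate, if just 0.1% of that 145 mg were one diffusible compound, we would have about 5 µg/mL in our 27 mL, readily detectable for a good chromophore.

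So let's imagine that the pigment releases nothing. We would still expect several peaks from the tubing. They would be absent from the solvent injections and the aqueous pigment extract, because neither contains the digestive reagents. They would also appear in all three digests, because each received the same reagents. That is exactly the result we have.

We therefore cannot yet attribute any of the six peaks to the pigment, and at least some probably come from the reagents. We need a complete digest without pigment, taken through the same incubations and dialysis. Peaks that are new or clearly larger with pigment become candidates, which we can identify by their UV spectra and mass spectrometry. Running pigment through the same pH changes without enzymes or bile would then show whether acid and bicarbonate alone release them. Those confirmed as pigment-derived could be called dialysable after simulated digestion, and so potentially available for absorption.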